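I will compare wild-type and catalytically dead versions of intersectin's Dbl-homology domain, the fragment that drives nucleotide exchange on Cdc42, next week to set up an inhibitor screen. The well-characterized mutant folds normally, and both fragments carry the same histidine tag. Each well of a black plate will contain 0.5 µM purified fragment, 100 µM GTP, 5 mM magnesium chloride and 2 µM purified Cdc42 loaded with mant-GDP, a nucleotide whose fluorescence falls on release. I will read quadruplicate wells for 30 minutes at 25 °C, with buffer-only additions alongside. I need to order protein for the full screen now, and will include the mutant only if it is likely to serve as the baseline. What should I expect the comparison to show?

A fall in fluorescence will mean that mant-GDP has left its sheltered pocket on Cdc42 for water, provided the dye is not simply bleaching. Your buffer-only wells receive the same illumination, so bleaching and spontaneous release will both appear there, and any extra decline can be attributed to the added protein.

Release would be hidden if the labelled nucleotide just bound again. However, 100 µM GTP against about 2 µM mant-GDP is a fiftyfold excess, so with broadly comparable affinities, nearly every emptied site will refill with unlabelled nucleotide. Magnesium at 5 mM keeps spontaneous release slow while still allowing catalysed exchange, which leaves you a wide window.

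The larger assumption is that the fragment works without the rest of intersectin, since some Dbl-homology domains need their neighbouring pleckstrin-homology domain for good activity. If yours did, both versions would look like buffer. But intersectin's isolated domain is an active exchange factor for Cdc42 in solution, and it lacks the SH3 region that restrains the full protein. With 0.5 µM fragment and 2 µM substrate, each molecule needs only about four turnovers, a modest demand over 30 minutes. Even if much of the reaction preceded your first read, those wells would sit clearly below the controls.

That leaves the possibility that the mutant moves the signal by itself. It folds normally, so aggregation is unlikely, and the matching tag cannot explain a difference between the fragments. If it still bound Cdc42 without catalysing release, it could occupy at most a quarter of it, which would do little to an already slow background rate.

You should expect the wild-type wells to fall quickly towards a low plateau, probably within minutes, while the mutant wells drift slowly, at or near the buffer-only rate. I am confident of that separation, though less sure of its exact timing. The mutant is very likely to serve as your baseline, so include it in the order and run the comparison as planned.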